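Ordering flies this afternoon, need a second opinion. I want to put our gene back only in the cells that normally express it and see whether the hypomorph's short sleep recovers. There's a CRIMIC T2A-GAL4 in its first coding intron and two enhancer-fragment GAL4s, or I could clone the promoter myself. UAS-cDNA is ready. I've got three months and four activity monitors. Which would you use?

Order the CRIMIC. It expresses GAL4 under the gene's own regulation, whereas enhancer fragments often miss cells or add others, and cloning a promoter would consume your three months. Check that the intron is shared by the isoforms you care about.

The insertion usually truncates the gene too, so your rescue flies will be CRIMIC/hypomorph plus UAS-cDNA. Without the UAS, they may be more severely affected than the hypomorph, so test their viability and sleep first. Judge rescue against these CRIMIC/hypomorph flies, since the rescue group could regain substantial sleep and still only match the original hypomorph. Start combining the UAS with the hypomorph today, and add UAS-GFP to the order to check expression.

Your four monitors will take 32 flies each of the rescue, CRIMIC/hypomorph alone, the hypomorph with UAS alone (to catch leaky rescue), and CRIMIC/+ as the reference. Spread genotypes across monitors, match sex, age and genetic background, and record for three to five days in a 12:12 light cycle at 25°C after a day's acclimation. Aim for three independent runs.

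If CRIMIC/hypomorph is too sick or GAL4 too weak, fall back on the enhancer lines in the homozygous hypomorph. They are worth ordering now anyway, as they could later narrow down which cells matter.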